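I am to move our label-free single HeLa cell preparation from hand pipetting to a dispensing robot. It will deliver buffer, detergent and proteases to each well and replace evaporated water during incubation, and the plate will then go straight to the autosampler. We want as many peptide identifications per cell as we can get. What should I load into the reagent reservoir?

Copying our recipe would leave disulfides intact, hiding cysteine peptides. In manual single HeLa digests, dithiothreitol (DTT) without alkylation reveals them and yields about a fifth more precursors overall. That gain isn't established for robots, and labs get differing results, so I'll compare cysteine precursor, total precursor and protein counts from wells with and without it. I'll acidify the finished digests, inject them from a cold plate and search with cysteine unmodified, turning fixed carbamidomethylation off. My default reservoir mix gets 250 µM DTT and no alkylating agent.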